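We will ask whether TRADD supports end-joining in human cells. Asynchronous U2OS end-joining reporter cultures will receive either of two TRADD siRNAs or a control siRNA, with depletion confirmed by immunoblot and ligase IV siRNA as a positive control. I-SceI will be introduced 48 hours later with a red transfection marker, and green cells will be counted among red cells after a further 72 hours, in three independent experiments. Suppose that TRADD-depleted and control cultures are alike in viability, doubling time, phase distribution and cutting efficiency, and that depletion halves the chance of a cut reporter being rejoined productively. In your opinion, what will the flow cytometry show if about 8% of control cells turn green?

A cell in this experiment first spends 48 hours losing TRADD. It is then transfected again, begins making the red marker and I-SceI within hours, and experiences reporter cutting mainly over the next day or two. Each break is usually rejoined within minutes to hours. A productive join is a permanent change, after which the cell accumulates GFP and passes the repaired reporter to its daughters.

One concern is whether the cell still lacks TRADD when it matters, since analysis falls five days after siRNA delivery and division dilutes the siRNA. Recovery would have to occur before much of the repair to shrink the effect appreciably. Most repair should happen roughly two to four days after siRNA delivery, when knockdown is normally still strong. TRADD returning on the last day cannot alter joins already made.

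A second concern is that the cell may get several attempts, because precise rejoining can restore the I-SceI site for another cut. If nearly every cell eventually turned green, this would compress the difference. With only 8% of controls green, and the halving applying to the chance that a cut reporter ends up productively joined, there is little reason to expect such saturation. Even a simple model of repeated independent attempts gives about 4.1% instead of 4%. During the remaining wait, equal viability and doubling time keep either culture from losing or diluting its green cells faster, while gating on red cells accounts for differences in delivery.

Flow cytometry should therefore show about 4% green among red cells with either TRADD siRNA, against about 8% in controls, a relative end-joining efficiency near 0.5. Ligase IV depletion should also lower the green fraction, by an amount that depends on the reporter and the knockdown. That result would support a contribution of TRADD to end-joining.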